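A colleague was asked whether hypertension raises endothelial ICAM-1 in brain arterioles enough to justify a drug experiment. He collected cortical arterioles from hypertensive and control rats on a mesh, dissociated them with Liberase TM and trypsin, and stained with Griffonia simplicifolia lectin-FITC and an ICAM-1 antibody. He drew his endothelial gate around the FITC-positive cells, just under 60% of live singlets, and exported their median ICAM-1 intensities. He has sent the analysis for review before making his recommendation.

The recommendation should wait, because these intensities probably belong to smooth muscle. The lectin is a familiar endothelial marker in mouse brain, but in rat arterioles dissociated this way it can label muscle and miss CD31-positive endothelium. A gate holding nearly 60% of cells fits that pattern. Any real endothelial response may lie among the events he excluded.

Support for this pattern is thin and laboratories disagree. Disease might also alter binding, so he should check both groups of rats as follows.

1. Prepare fresh cortex free of meninges and myelin, digest it gently and pass it through a 10 µm mesh. Dissociate the retained vessels separately, keeping out the filtrate with its pericytes and parenchymal cells.
2. Combine lectin-FITC with anti-CD31-PE in a pilot tube. This is the decisive check, and it should give two separate single-positive clouds. Considerable double staining would mean that lectin alone cannot define smooth muscle either.
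3. Include anti-CD11b in another channel to exclude microglia and perivascular macrophages, which can also carry ICAM-1.
4. Measure endothelial ICAM-1 on live, single, CD31-positive, CD11b-negative cells. Calculate percent smooth muscle as 100 × (lectin-positive cells negative for both CD31 and CD11b) / (all live single cells).
5. In another aliquot, label CD31 and CD11b with PE antibodies and deplete with anti-PE magnetic beads. Recover the lectin-binding cells from the remainder using anti-FITC beads.
6. Compare those cells with whole cortex and the PE-positive fraction by quantitative RT-PCR. Smooth muscle should show enriched Acta2 and Myh11, with reduced endothelial, myeloid, glial and neuronal transcripts.

Meanwhile, he should rename the existing gate "Lectin-positive cells, presumptive vascular smooth muscle". Simply switching to the lectin-negative events will not rescue the analysis, since they contain several cell types. The decision about the drug experiment should rest on ICAM-1 measured in the new CD31 gate.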